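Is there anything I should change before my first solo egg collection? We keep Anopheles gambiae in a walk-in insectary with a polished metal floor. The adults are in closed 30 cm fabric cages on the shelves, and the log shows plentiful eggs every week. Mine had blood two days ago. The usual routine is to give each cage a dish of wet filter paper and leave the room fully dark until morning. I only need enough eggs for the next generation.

Put a wet dish inside each cage before dusk and let the room go dark, just as you planned. A dim overnight lamp on the dish is useful when females fly loose in a large cage with a reflective floor, because they often lay on that floor in darkness. Yours are enclosed in small fabric cages, cannot reach the metal and are always close to the dish. Those cages already yield well, so they need no lamp. Keep the paper wet with a soaked sponge underneath, and collect it in the morning.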